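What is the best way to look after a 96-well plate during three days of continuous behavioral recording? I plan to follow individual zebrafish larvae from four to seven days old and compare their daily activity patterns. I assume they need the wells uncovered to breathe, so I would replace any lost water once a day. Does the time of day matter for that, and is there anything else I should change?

I would reconsider the refills altogether. Zebrafish larvae stay robustly active for longer under adhesive film than in open wells topped up daily, and at these ages the film does them no noticeable harm. Whatever hour you choose, an open well grows saltier as it evaporates and is abruptly diluted when you add water. If that cycle is what weakens the behavior, moving the refill to another hour would leave the trouble in place.

Put one larva in each well in E3 on the evening of day 4, apply optical adhesive film, and leave it on through day 7 without adding anything. Some wells will trap air bubbles and must be dropped from analysis, so load more larvae than you need.

You can get usable recordings this way, but whether they beat your open plates needs checking on your rig. Divide a clutch between sealed wells and open, refilled wells, and record them together for all three days. Compare survival, last-day activity and day/night contrast, and count the wells lost to bubbles. If the sealed larvae match or beat their siblings and you can spare those wells, run the project sealed.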